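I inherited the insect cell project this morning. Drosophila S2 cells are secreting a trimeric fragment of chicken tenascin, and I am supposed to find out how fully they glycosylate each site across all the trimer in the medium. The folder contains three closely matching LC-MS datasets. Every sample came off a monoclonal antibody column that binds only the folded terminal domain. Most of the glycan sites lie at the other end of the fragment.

My first thought is to trust those distant sites. But the column keeps or loses whole molecules. If missing glycans accompany poor folding, which is plausible though unproven, the emptier trimers went down the drain. I could be overstating occupancy by 20 percentage points or more, and all three datasets would share the error.

So I need a His-tagged version and at least two separate cultures. I will send part of each harvest over the old column and part over nickel. Nickel will also catch monomers and dimers, so I will take the trimer peak from size exclusion and check it on a native gel. That only tells me its size is right.

After matched digests and runs, I will calculate glycosylated signal over glycosylated plus unglycosylated signal. For each site, does the route difference exceed the culture variation? I have to test this, since there is too little evidence to borrow a correction for tenascin.

The nickel-purified trimer will supply my answer, labeled accordingly. I will relabel the old files as antibody-bound material.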